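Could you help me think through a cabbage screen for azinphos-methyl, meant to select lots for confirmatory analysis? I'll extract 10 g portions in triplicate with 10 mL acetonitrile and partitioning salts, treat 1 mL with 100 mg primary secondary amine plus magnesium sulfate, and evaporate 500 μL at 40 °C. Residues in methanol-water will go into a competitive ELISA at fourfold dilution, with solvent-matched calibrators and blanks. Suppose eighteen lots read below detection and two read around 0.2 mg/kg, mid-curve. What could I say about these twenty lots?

Our calibrators are in clean solvent, so we are assuming that the antibody and enzyme behave similarly in cabbage extract. The extraction itself was designed for watery, low-fat produce, which suits cabbage well. The amine sorbent removes acids and sugars, but some waxes, pigments and sulfur compounds remain, from roughly 0.25 g of cabbage per mL if we reconstitute to the original volume and dilute fourfold.

Could those leftovers imitate pesticide? In a competitive ELISA, reduced binding or enzyme signal reads as more analyte. To reach mid-curve, though, they would have to remove about half the signal, and eighteen identically treated cabbage lots show no detectable inhibition. A general matrix effect is therefore a poor explanation for the two positives, although it could modestly bias their values. Something specific to those lots, such as the related insecticide phosmet, could cross-react, and that is what confirmation will resolve.

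Could we be losing real residues instead? Azinphos-methyl partitions well into acetonitrile and is barely volatile at 40 °C. It is sensitive to alkali, but brief contact with the sorbent in dried acetonitrile is unlikely to destroy most of it. A loss of, say, 20 to 30% would matter near the detection limit, but hiding a mid-curve residue would take a severalfold loss. Spiking a negative cabbage before extraction would let us put a number on that limit.

We can call the two lots presumptive positives at roughly 0.2 mg/kg azinphos-methyl equivalents and send them for LC-MS/MS or GC-MS/MS confirmation. The other eighteen are screen-negative, meaning that nothing was detected in the portions tested. That does not establish zero residue, or compliance with a legal limit below our detection capability, but the screen has done its job of selecting lots.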